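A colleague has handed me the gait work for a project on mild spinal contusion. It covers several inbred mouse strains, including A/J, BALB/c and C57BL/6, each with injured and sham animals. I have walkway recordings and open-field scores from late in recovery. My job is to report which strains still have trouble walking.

My instinct is to use one coordination score throughout, but what does each strain look like uninjured? A/J is the awkward one. Its regularity index is only about half the textbook value, and its paw placement is already off. Against published norms I would call healthy mice impaired, and against shams I might call injured mice recovered.

So I need outcomes chosen by strain. For A/J, I will lead with girdle support, the percentage of analyzed time spent solely on the front pair or solely on the hind pair of paws. Percentage of time on four paws comes second. For BALB/c, I can use regularity, diagonal support and print position. For C57BL/6, I can use print position and hindpaw base of support.

I will average three or more continuous crossings per animal, test two-sided against each strain's own shams, and check whether speed explains any difference. If gait looks unchanged while open-field scores stay low, I should doubt the readout. These choices rest on limited evidence in young males, so I want them confirmed in our next cohort.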